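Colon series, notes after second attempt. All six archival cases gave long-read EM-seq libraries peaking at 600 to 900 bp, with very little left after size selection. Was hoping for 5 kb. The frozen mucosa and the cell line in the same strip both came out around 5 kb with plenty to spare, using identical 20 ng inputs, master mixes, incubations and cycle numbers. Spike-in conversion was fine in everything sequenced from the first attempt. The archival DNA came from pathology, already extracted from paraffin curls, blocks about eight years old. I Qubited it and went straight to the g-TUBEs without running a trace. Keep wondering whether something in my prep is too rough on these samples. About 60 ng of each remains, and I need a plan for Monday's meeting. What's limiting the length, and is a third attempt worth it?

The limit is almost certainly the archival DNA itself. Eight-year-old FFPE material is usually fragmented, and carries nicks, abasic sites and adducts that make the amplifiable length shorter still. The frozen mucosa and cell line reached 5 kb in the same strip, so my prep isn't too rough, and g-TUBEs would do little to DNA that was already short. A third attempt at 5 kb isn't worth it.

Before Monday, I'll do the following.

1. I'll run 1 to 2 ng of each on a high sensitivity trace. A smear mostly below 2 kb settles it. A longer one wouldn't clear the samples, because nicks stay hidden in duplex DNA.

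2. If any look long, I'll try roughly 200 bp, 1 kb and 3 kb PCRs on 1 ng each of unconverted DNA, with frozen mucosa as the control. Only a case that amplifies well at 3 kb deserves another long prep.

3. I'll ask pathology whether these cases have frozen tissue, and how the curls were extracted. Gentler extraction or FFPE repair mix may improve yield, but is unlikely to get me near 5 kb.

At the meeting, I'll propose short-read EM-seq for the archival six, using about 25 to 30 ng each with FFPE repair, shearing only as the traces require, and no long size selection. I'll pilot one or two first and prepare the frozen mucosa the same way, remembering that fixation remains a confounder. That gives regional methylation and leaves enough for a repeat.

If we need to stay on nanopore, I can sequence the 600 to 900 bp libraries without the size cut, accepting only local phasing. Long-range phasing will need frozen cases. From now on, outside DNA gets a trace before shearing.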